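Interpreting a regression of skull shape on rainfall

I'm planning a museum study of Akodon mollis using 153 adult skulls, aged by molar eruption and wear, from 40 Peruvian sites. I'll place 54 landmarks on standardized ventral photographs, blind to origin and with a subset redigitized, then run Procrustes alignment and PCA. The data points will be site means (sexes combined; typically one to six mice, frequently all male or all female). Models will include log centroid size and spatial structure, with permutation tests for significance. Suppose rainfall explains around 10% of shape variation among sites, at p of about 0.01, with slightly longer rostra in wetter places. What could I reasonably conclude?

Let's imagine the rainfall association proves wrong even though the redigitizing, spatial terms and permutations all looked fine. We would look back at which mice made up each mean, because none of those checks sees that.

Sex is the first candidate, since an all-male site carries any male shape difference straight into its mean. To manufacture our result, though, we need both appreciable shape dimorphism after size correction and a sex ratio that tracks rainfall across 40 sites. In small mice like Akodon, cranial dimorphism is generally slight, and centroid size absorbs the part due to size. We also have no particular reason to expect wetter sites to yield more of one sex. Haphazard imbalance adds scatter, which the permutation test accommodates and which tends to weaken a real association. Pooling is therefore unlikely to explain the result, and adding the proportion of males from the labels would be an easy confirmation.

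Age is the other candidate, because rostra keep lengthening in adults and a collecting trip can catch mostly one cohort. But we have restricted the sample by tooth eruption and wear, and size accounts for much of the remaining growth. What is left would again need to line up with rainfall independently of geography, so it is probably minor.

We can reasonably conclude that ventral skull shape is modestly associated with rainfall among these sites, allowing for size and the modelled spatial structure, with slightly longer rostra in wetter places. An unrelated predictor would explain roughly 2–3% with 40 sites, so 10% is credible, though imprecise and applicable to site means rather than individuals. We should stop short of claiming adaptation or a direct effect of rain, since rainfall travels with vegetation, diet and elevation, and these skulls cannot distinguish inherited differences from developmental responses.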